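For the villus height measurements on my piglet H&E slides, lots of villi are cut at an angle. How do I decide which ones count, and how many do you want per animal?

Count a villus only if you can follow it from a rounded tip to its base, with a continuous lamina propria core and a single layer of epithelium along both sides. Ideally, the adjacent crypt is open lengthwise and reaches nearly to the muscularis mucosae. Round crypt profiles, an interrupted core or apparently multilayered epithelium indicate an oblique cut. Also skip broken tips and villi over Peyer's patches.

Aim for ten good villi per intestinal segment per piglet, or 15 to 20 if heights vary a lot, spread over two or three sections. With the slides coded, start at a random point and take qualifying villi at regular intervals, because choosing the nicest ones favours tall villi. Short ones count if they meet the criteria.

Using a 4× or 10× objective, measure from the tip to the villus-crypt junction with a segmented line along the midline, and record the adjacent crypt depth while you're there. Average to one value per segment per animal for statistics.

If you can't find ten, cut deeper levels about 100 to 200 µm apart or re-embed, rather than relaxing the rules. Record how many you measured for each animal. Next time, opening the gut and pinning it flat without stretching before fixation, then embedding strips on edge, will give you many more usable villi.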